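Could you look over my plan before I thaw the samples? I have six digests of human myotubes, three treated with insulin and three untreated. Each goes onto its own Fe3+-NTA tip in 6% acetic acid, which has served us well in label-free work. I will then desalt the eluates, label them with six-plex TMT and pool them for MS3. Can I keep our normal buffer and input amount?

Your peptides are still unlabeled when they meet the tips, so you can keep both. Trouble arises when TMT is attached first, because tagged phosphopeptides can slip through Fe3+-NTA in 6% acetic acid. That order calls for loading in 0.5% acetic acid and measuring recovery afresh. In your workflow, binding happens exactly as it does in your label-free work, and your existing enrichment recoveries apply. Process all six tips identically with your normal input and buffer, then desalt, label, pool and acquire as you planned.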